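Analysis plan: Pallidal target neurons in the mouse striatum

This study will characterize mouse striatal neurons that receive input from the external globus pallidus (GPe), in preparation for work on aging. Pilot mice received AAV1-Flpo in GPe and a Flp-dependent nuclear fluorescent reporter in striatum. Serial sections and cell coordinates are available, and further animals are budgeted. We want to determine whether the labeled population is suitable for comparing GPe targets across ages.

Rationale. Total counts cannot separate transsynaptic from retrograde AAV1 labeling, and relative projection size is a poor guide. In rats, 7 × 10^12 vg/mL AAV1-Flpo in GPe appears to activate a striatal reporter predominantly in recipients, despite the massive opposing projection. Evidence across laboratories is mixed, so direction must be checked in our mice.

Preparation. We will start from that titer, using mouse atlas coordinates. Reporter injection will follow after one week, and perfusion more than two weeks later. Comparison mice will receive 5% FluoroGold at the same GPe site at least four days before perfusion. GPe axons will be labeled in another group. Their boutons must contain VGAT rather than VGluT1 or VGluT2, to exclude matrix-preferring cortical and thalamic fibers.

Deciding requirement. The two reference distributions must differ. Rat GPe boutons are around five times denser in matrix, while GPe-projecting somata show no compartment preference. If our mouse references match each other, we will declare the comparison uninformative.

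Primary measure. Mu-opioid receptor staining will define striosomes. Each will be paired with an equally sized adjoining matrix region within reporter spread. We will calculate matrix/(matrix + striosome) from cell counts for each mouse, giving V for virus and T for tracer. V close to T will suggest retrograde labeling. A strong displacement toward the bouton distribution will support anterograde transsynaptic labeling.

Contamination. We will report (1 − V)/(1 − T) as an approximate upper limit that counts every labeled striosomal cell as retrograde. It requires equal reporter performance in both compartments and similar sampling by retrograde AAV1 and FluoroGold. A constitutive reporter with the same capsid will test whether striosomes can be labeled.

Reporting. If these checks pass, the cells will be termed putative GPe recipients. Claims about individual neurons will require optogenetic recording with a cesium chloride internal solution, since potassium chloride can leave many of these probably distal synapses undetected.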